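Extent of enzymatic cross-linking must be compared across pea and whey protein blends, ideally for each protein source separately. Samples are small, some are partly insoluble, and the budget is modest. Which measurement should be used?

Reducing SDS-PAGE with densitometry is the best fit, because it is cheap, needs under a milligram and follows the loss of pea and whey monomers separately.

- Extract the whole sample at 2 mg protein/mL in buffer with 2% SDS and 50 mM DTT, at 95 °C for five minutes. This dissolves most ordinary aggregates while leaving enzymatic cross-links intact.
- Load 5 to 10 µg on a 4 to 20% gel, stain with Coomassie and check linearity with a dilution series.
- For whey, follow β-lactoglobulin at 18 kDa and α-lactalbumin at 14 kDa. For pea, follow convicilin near 70, vicilin near 50 and acidic legumin near 40 kDa. Run each source alone too, since small pea subunits overlap the whey region.
- Report percentage monomer loss in triplicate against the same blend processed without enzyme, on the same gel. Load by starting protein and avoid normalising to lane total, because large polymers never enter the gel.

If the control leaves a pellet, add 6 to 8 M urea and extract at room temperature, or insolubility may be mistaken for cross-linking.

Monomer loss shows how much of each source has reacted, but not whether pea has joined to whey. If overlap obscures the whey bands, use a β-lactoglobulin immunoblot. An OPA assay of free amino groups is quicker for overall screening, but misses light cross-linking and cannot separate the sources.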